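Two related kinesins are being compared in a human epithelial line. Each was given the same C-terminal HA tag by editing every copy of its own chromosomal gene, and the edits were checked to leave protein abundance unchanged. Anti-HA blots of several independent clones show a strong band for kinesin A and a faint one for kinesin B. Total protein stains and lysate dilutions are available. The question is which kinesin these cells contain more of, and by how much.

A hasty division of raw band intensities would mistake unequal loading or saturation for a difference in abundance. The right calculation follows from how a band arises.

Within the linear range, signal is S = k × L × P, where k is detection efficiency, L is the amount loaded, and P is abundance. With a shared tag and comparable transfer, k cancels:

P(A)/P(B) = [S(A)/L(A)] / [S(B)/L(B)].

For transfected plasmids, P would also contain a factor contributed by the vector. That factor can differ between coding sequences, so it need not cancel even in a shared backbone. One would then compare both proteins in a second vector with a different 5′ untranslated region before calling either inherently scarce.

These kinesins, however, come from their own chromosomal genes. There is no expression vector, and the effects of native promoters and untranslated regions belong to the quantity being sought.

The ordinary calculation therefore stands. Choose dilutions in the linear range, divide each signal by total protein, and report the ratio with its uncertainty across clones.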